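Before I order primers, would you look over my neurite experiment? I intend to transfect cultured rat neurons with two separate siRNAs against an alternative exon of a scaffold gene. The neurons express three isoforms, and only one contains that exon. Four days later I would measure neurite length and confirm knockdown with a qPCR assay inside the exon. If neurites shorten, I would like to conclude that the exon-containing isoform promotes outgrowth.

Order primers for the other two isoforms and a common region as well. Your exon assay would give the same reading whether those transcripts held steady, rose or fell. In cultured mammary epithelial cells, siRNAs can reproducibly alter isoforms they do not match, though usually less than the intended one. That does not establish a shift in rat neurons, but lacking the exon is no guarantee of stability.

Run the full set on day four for each siRNA, at the dose used for imaging. Use three independent transfections and triplicate reactions, with mock and non-targeting controls.

If both untargeted forms remain within control variation, you can describe the mRNA depletion as selective under those conditions. Try to confirm shorter neurites with additional siRNAs, since two can agree on a phenotype that others do not reproduce. If all three forms drop equally, interpret it as knockdown of the gene. If the others rise or drop more modestly, report an altered isoform balance and hold off crediting outgrowth to the exon-containing form alone.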